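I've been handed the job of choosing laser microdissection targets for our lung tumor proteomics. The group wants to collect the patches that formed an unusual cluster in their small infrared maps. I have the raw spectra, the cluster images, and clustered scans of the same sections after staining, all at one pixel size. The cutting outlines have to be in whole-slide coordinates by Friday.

Cutting is irreversible, so placement comes first. I could maximize mutual information (MI), but it counts tissue over empty slide as agreement and can favor half-empty windows, even with a background class.

I need restricted mutual information, which mildly penalizes those pairings and lets tissue labels match however they like. I'll mask background using raw integrated absorbance and stain whiteness, keep it in MI, and maximize MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25 and one log base. My b is the fraction masked in both images, and m is the fraction masked in just one. When b = 0, the last term is zero. I'll verify internal landmarks before anyone cuts.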